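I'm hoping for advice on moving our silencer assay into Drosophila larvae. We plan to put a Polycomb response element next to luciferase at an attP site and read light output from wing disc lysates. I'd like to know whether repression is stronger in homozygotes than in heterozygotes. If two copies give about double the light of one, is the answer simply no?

Each reading reflects both what the reporter produces at that site and what the element does to it, so the difference between genotypes includes the reporter's own response to a second copy. That response can be large. In adult eyes, an empty split mini-white at some sites makes several to roughly ten times more pigment in homozygotes. Against such a baseline, a mere doubling means considerable extra repression.

How far this extends to other reporters, such as yours, isn't established, so measure your own baseline. Integrate luciferase without the element at the same attP site. Prepare replicate lysates from heterozygotes and homozygotes of both lines, matching larval age, sex and amount of tissue. Subtract background, then divide the element line's heterozygote/homozygote ratio by the empty line's, and report all four signals.

A result close to 1 means little or no extra repression in homozygotes. A higher one shows a greater fold reduction there, without by itself implicating pairing. Start making the empty line now so that you can dissect all four groups together.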